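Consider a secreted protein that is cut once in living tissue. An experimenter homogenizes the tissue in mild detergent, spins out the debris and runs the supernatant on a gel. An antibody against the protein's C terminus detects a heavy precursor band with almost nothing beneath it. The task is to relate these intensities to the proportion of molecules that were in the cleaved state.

Let tissue contain F intact molecules and C fragments, recovered and detected with efficiencies a and b. The blot gives bC/(bC + aF), which matches C/(C + F) only when a = b. A small b therefore mimics little cleavage.

For unexplained reasons, labs see fly Slit's C-terminal fragment either near 80 kDa without collagenase or near 40 kDa mainly after digestion, so check your own system. Inspect every plausible size and probe for the N-terminal partner. Then blot the medium, a hot SDS extract of the pellet, and cells treated with and without collagenase, including their supernatants. Digestion-dependent recovery suggests matrix retention.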